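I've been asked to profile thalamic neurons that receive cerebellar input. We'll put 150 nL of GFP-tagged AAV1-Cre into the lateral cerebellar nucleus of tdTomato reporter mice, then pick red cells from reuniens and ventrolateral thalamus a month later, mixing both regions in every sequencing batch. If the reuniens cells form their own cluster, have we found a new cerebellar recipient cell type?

Batch effects are the obvious objection, but both regions share every batch.

More troubling is that a stored mark defines my population. Such marks accumulate wherever the labelling agent has been. In worms, a fluorescent antibody fragment meant for surface receptors follows them indoors, where it probably supplies much of the supposed surface signal.

Likewise, red only tells me that Cre once arrived. I might sequence another pathway's recipients and call them cerebellar.

That pathway would be parabrachial. AAV1-Cre can infect those neurons from a contained-looking cerebellar injection, probably along the superior cerebellar peduncle, and they innervate reuniens. So I'll inject less, dorsally, and fix every hindbrain before pooling cells. Mice with substantial core-bright GFP in the ipsilateral parabrachial nucleus are out. The cluster's input remains unassigned until retrograde tracing from reuniens supports a cerebellar source.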